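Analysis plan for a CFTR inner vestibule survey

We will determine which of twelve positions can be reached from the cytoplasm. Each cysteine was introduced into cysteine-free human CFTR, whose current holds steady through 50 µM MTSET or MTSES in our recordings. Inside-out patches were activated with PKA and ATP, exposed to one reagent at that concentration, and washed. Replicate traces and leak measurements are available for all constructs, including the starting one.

We will use the usual within-patch comparison and attribute lasting changes to the introduced cysteine. That reading fails when the starting channel itself responds. C832A, for example, keeps other native cysteines and can be stimulated two- to threefold by cytoplasmic MTSET and irreversibly inhibited by MTSES. Our starting channel has no cysteines and responds to neither reagent, so no background correction is needed and both reagents stay in the analysis.

1. We will accept patches with a stable seal and a steady activated current before exposure, applying the same criteria to all constructs.
2. We will subtract each patch's leak, since a constant offset would pull ratios toward one.
3. We will average current over equal windows immediately before exposure and after complete washout. Measuring after the wash separates covalent modification from reversible block.
4. We will calculate R = I(after washout)/I(before reagent) for each patch, keeping MTSET and MTSES separate.
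5. We will test mean log R against zero for each position and reagent, treating patches as replicates and adjusting for multiple comparisons. Results will be presented as fold changes with confidence intervals.
6. We will classify a position as accessible if either reagent produces a significant, persistent increase or decrease. A reproducible doubling counts here, because the starting construct contributes no such change.
7. We will describe the remaining positions as having no detectable functional effect, since a cysteine can be labeled without altering current.

Background sensitivity is not consistent across laboratories, so the existing traces from the starting construct will accompany the results. Anyone adopting this plan should check the same point under their own conditions.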